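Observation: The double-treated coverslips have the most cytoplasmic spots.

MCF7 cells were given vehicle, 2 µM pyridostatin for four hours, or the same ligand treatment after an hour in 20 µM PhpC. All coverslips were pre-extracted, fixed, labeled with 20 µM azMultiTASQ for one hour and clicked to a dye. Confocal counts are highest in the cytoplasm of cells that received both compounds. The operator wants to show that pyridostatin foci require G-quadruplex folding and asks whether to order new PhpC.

Add coverslips treated with PhpC alone for the full five hours, and rerun all four conditions before replacing the reagent. Active PhpC can raise cytoplasmic counts severalfold in this assay, with a milder nuclear increase. Double-treated cells can thus have the highest total while responding only weakly to pyridostatin.

For each independent experiment, work out two fold changes from the mean counts. The first is pyridostatin divided by vehicle, which must be clearly above one. The second is the double treatment divided by PhpC alone. Divide the second by the first to get R, and test log R against zero across experiments. Values of R below one point to suppression. Analyze nuclei, without nucleoli, apart from cytoplasm, and hold thresholds steady. Draw outlines by hand where vehicle cells are too faint.

Next, subtract each baseline instead of dividing by it. Pyridostatin should also add fewer foci in absolute terms when PhpC is present. Inspect the densest cells for fused spots, which can imitate suppression.

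The baseline rise rests on limited evidence, so document your own PhpC-to-vehicle ratio.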